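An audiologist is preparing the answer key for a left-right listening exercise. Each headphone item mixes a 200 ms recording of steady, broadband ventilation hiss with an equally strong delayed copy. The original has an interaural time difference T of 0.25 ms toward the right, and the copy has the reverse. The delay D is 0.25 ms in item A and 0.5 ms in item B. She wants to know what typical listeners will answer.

**What should she expect for A?**

She should expect left. Comparing right-ear gain, 2|cos(πf(D+T))|, with left-ear gain, 2|cos(πf(D−T))|, across frequencies f shows that level differences consistently favor the lag.

**In B, 500–750 Hz strongly favors the left. Is the answer left again?**

No, she should expect right. Across the full spectrum, the stronger ear keeps changing, leaving little net pull, and the lead wins.

**Why does B's overlap help the lead when long-term phase is neutral?**

Momentary timing differences tend to favor the lead during rising within-band envelopes, which hearing plausibly weights more heavily.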